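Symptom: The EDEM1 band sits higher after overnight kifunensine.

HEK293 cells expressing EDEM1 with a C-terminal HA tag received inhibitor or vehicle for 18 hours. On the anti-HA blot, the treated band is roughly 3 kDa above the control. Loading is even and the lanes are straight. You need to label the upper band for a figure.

Labeling it "untrimmed glycoform" assigns a cause that size cannot establish. Following long kifunensine exposure, EDEM1 can run high even without its N-glycans, so mannose is an incomplete explanation. Its slowly cleaved signal sequence may stay attached, adding about 2–4 kDa against mannose's 1–3 kDa. That mechanism is unproven, and the evidence is limited to overexpressed protein at high doses.

Remedy: Denature both lysates, digest completely with PNGase F, and run them adjacently alongside undigested portions. If the bands align, credit N-glycans. Otherwise, state that mannose retention alone cannot explain the shift.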